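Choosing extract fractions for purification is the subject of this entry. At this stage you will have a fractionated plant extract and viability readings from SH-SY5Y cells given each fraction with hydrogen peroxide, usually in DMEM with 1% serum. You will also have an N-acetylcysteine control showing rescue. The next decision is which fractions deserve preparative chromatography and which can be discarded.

1. Keep negative fractions, because DMEM with 1% serum can obscure protection. N-acetylcysteine succeeds in Neurobasal and DMEM alike, so it cannot expose this problem.
2. Give cells serum-free, phenol red-free Neurobasal-A with 0.4% antioxidant-free B27 one day before retesting, alongside DMEM cultures for comparison.
3. Titrate peroxide in each, because sensitivity differs, and include matched injuries.
4. Apply fractions together with peroxide for 24 hours, since protection can surface without preincubation.
5. Confirm that 5 µM carnosic acid protects in Neurobasal before discarding anything. Evidence is confined to that compound, so verify it locally.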